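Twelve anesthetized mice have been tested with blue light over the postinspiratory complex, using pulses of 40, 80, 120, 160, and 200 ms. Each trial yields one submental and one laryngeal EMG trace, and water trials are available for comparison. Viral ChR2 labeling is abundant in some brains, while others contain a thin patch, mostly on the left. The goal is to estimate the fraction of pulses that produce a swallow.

Counting every paired burst could overestimate swallowing. A triggered pattern generator sets its own order and duration. Therefore, lag (laryngeal minus submental peak time) is positive, activity outlasts short pulses, and fitting burst duration = a + b × pulse duration gives b ≈ 0.

Sparse, uneven expression may drive both muscles without fully engaging that generator. Activity then stays within the pulse, giving b > 0, and lag can turn negative.

Fit each mouse's patterns separately, and give reversed, pulse-bound responses their own category. This explanation is tentative, so check it against blinded left and right cell counts.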